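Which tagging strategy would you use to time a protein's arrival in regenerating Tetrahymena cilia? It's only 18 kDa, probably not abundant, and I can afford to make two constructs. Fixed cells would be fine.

I'd use 3xHA at the endogenous locus, making one C-terminal and one N-terminal construct, both under the native promoter. The tag adds only about 4 kDa, and antibody staining helps with low abundance. Avoid MTT1-driven expression, which could shift the timing.

Assort under increasing drug selection, check for the right band on a blot, and use whichever line stains well and regenerates normally.

Deciliate starved cells and fix at 0, 15, 30, 45, 60, 90 and 120 minutes in 2% paraformaldehyde with Triton. Co-stain for tubulin, include untagged cells, and plot signal against cilium length, since regrowth isn't perfectly synchronous.

If isolated cilia are positive on a blot but won't stain, the epitope may be buried. Try expansion microscopy, or blot cilia harvested during regrowth.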